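To learn whether worm embryos assemble their DNA-unwinding enzyme, researchers block its normal removal and look for it later, on mitotic chromosomes. Yet enzyme that assembles without becoming active can be gone by then, possibly because it is unstable. Only imaging as replication begins shows that it was there.

The insecticide lotilaner is known as a blocker of fly GABA receptor channels. When it first arrives together with a little GABA, however, it increases the current, and only later pulses are inhibited. The reason is unproven, and recordings made after preincubation miss the increase.

These cases share a pattern, though no known mechanism: the later state of a system conceals an earlier one.

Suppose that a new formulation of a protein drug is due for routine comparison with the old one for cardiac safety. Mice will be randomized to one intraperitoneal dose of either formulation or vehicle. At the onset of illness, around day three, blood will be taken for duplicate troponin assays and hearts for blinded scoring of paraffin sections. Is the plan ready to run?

This plan also records only the later state. Dosing corresponds to the start of replication or the insecticide's arrival, the troponin rise to the passing phase, and day three to the delayed observation. Troponin can be high while mice appear well and back to normal when they are ill, probably because leakage tails off even though damage remains. A more harmful formulation could thus pass as equivalent.

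Unlike the channel response, this injury may take hours to begin, so measuring immediately is no remedy. Amend the plan first.

1. Sample all three arms at about 24 and 48 hours, adding 6–8 hours where possible.
2. Check the duration for each formulation. Labs differ on whether troponin drops after 36 hours or is still elevated at 48.
3. Reserve heart tissue in glutaraldehyde for electron microscopy, and never let normal paraffin sections overrule raised troponin.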